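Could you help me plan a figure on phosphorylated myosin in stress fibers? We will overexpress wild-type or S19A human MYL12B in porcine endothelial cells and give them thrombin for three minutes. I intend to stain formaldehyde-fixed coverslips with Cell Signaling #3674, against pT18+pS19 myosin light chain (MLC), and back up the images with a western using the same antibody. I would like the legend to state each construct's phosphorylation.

Expect your two panels to disagree. On blots, #3674 detects S19A carrying only the T18 phosphate, yet it barely stains that mutant in formaldehyde-fixed cells. The blot would tempt you to count two phosphates and the image to count none. Recognition on the membrane may rest largely on pT18.

Base the legend on Phos-tag gels, where position reveals phosphate number.

1. Add T18A/S19A and empty vector to your design. The first tests whether the signal needs T18, and the second identifies endogenous MLC, which can appear in every lane.
2. Stimulate matched dishes and coverslips for your three minutes. Lyse the dishes and run the ordinary western.
3. Also load 3.5 μg per lane on duplicate 10% polyacrylamide gels containing 30 μM Phos-tag and 60 μM MnCl2.
4. Soak these gels in transfer buffer with 2 mM EDTA for 30 minutes, then in EDTA-free buffer for 15 minutes.
5. Transfer, and fix the membranes in PBS with 0.5% formaldehyde for 45 minutes.
6. Block, then probe one with #3674 and one with a total-MLC antibody, both at 1:2,000 in Can-Get-Signal for 60–90 minutes.
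7. Develop the blots and identify the introduced protein's bands. The lowest has no phosphate, the next has one, and the highest has two.
8. If S19A gives no #3674 signal, check the total-MLC blot to see whether it was phosphorylated before crediting the antibody with specificity.
9. Stain all four sets of coverslips and assess them separately from the blots, using vector cells to judge endogenous staining.

If the S19A signal runs at one phosphate and is lost in T18A/S19A, write "phosphorylated at T18 alone" in the legend, even when its stress fibers are dim.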